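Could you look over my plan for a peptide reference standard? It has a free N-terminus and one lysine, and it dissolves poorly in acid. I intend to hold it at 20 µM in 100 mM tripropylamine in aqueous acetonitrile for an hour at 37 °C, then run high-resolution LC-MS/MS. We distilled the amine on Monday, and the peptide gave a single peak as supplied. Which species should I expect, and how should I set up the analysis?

Look for both unmodified peptide and a form 40.031 Da heavier. Tripropylamine can carry propionaldehyde even after distillation, and this condenses with the N-terminus to form a Schiff base. Searching for the parent alone would miss it. Triethylamine and trimethylamine pose the same problem at +26.016 and +12.000 Da.

1. Estimate exposure as amine concentration times aldehyde fraction. Taking 0.05–0.07% as a rough, indirectly derived guide, you would have 50–70 µM aldehyde against 20 µM peptide. That signals risk but does not predict yield.

2. Add C₃H₄ as a variable N-terminal modification. Extract the parent m/z and the parent plus 40.031 divided by the charge, which is 20.016 higher for a doubly charged ion.

3. Confirm any candidate by accurate mass and fragmentation. An N-terminal adduct shifts the b ions and leaves the y ions unchanged. Lysine could react too, although the N-terminus is the likelier site.

4. Pretreat the reagent, which is the step that matters most. Make the solution fresh, because aqueous stocks may gain aldehyde with age. Add n-propylamine at 7–9 mol% of the tripropylamine, here 7–9 mM, and wait 20 minutes at room temperature before adding peptide. The primary amine captures the aldehyde. It also competes for amine-reactive labels, so consider another base if you plan to label.

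5. Run peptide without tripropylamine, with untreated reagent and with pretreated reagent. The adduct should appear only with untreated reagent. Peptide spiked with authentic propionaldehyde provides a positive control.

6. If you want to test the bottle, use headspace GC-MS. Proton NMR can miss these traces, and Schiff's color test is pH-sensitive and only qualitative here.

The evidence is limited and mostly concerns molar amine concentrations, so your yield may be small. The reaction is reversible, but adducts can survive acidic LC-MS. Let step 5 tell you their abundance in your preparation.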